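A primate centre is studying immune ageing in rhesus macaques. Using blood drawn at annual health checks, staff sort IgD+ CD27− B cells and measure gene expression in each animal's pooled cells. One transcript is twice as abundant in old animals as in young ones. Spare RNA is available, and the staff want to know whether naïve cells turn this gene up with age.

The natural first move is to compare averages. But with memory fraction f, expression is (1−f)N + fM, where N and M are naïve and memory levels. If M = 11N, raising f from zero to 0.1 doubles the signal without changing N.

The sorting markers cannot reveal f, since every collected cell passed them. Estimate it per animal from switched or heavily mutated receptors, using macaque germlines, and test whether the age effect survives adjustment.

Human evidence is inconsistent and may not transfer, so demonstrate contamination before sacrificing cells to tighter gates.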